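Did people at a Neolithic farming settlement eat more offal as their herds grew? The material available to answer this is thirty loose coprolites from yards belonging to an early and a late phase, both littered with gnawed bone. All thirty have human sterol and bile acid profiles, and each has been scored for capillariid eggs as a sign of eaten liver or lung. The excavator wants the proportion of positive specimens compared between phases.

Start with how a yard fills. People and dogs both leave faeces there, and both eat butchery products. Lipids then select a subset, but specimens rich in dog DNA can pass as human, perhaps because dogs share food or eat human faeces.

If a fraction f of that subset is canine, the observed positive rate is (1−f)p + fq, where p is the human rate and q the canine rate. When dogs get more offal, a rise in f mimics a change in human diet. The lipid error rate is unknown, so no standard correction exists. Each specimen needs independent evidence.

Shed gut cells supply it. Shotgun sequence interior material from all thirty, to about 2–4 million reads apiece. Assign deduplicated reads against a broad database and calculate dog reads divided by dog plus human reads. Lacking a validated threshold, judge this against blanks, sediment and securely attributed specimens. Require short fragments with terminal C-to-T damage, and weigh dog meat or contamination as explanations.

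Compare phases using only confirmed human specimens, listing possibly canine and unresolved ones separately.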